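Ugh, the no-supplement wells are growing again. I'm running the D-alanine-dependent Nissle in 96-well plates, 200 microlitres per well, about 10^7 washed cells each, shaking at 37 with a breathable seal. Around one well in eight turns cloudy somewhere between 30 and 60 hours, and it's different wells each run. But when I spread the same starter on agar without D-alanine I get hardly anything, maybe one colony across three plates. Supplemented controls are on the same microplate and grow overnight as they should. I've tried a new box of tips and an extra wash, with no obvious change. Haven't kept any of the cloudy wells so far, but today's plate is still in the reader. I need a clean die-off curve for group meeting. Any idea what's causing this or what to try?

My best bet is rare suppressor mutants. One well in eight is roughly one escape per 10^8 cells, so if you spread about 10^7 per plate, your single colony fits. Liquid may also favour escape because dying cells feed survivors. Splash from supplemented wells or an outside contaminant comes next.

Save today's cloudy wells as glycerol stocks, then streak them on agar with and without D-alanine, alongside the parent. Include osmoprotective plates (brain-heart infusion agar with 10% sucrose and 5 mM magnesium sulfate), since ordinary agar can miss escapees, probably because their weak walls burst. Give them at least three days and check identity by PCR.

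- Nissle growing without D-alanine on either agar means heritable escape. Sequence a few, looking at metJ and metC, since MetC can racemise alanine. Adding a second auxotrophy or deleting metC is the longer-term fix, but check the gain on protective agar, where the deletion alone may help little.
- Nissle that still needs D-alanine on both suggests splash, especially near controls, or a suppressor that only works in liquid. Wash and retest it in fresh medium. For splash, separate the controls, use 150 microlitres and shake more gently.
- Another organism means contamination, so replace the medium and wash buffer and include uninoculated wells.

For group meeting, run three independent cultures in tubes at about 10^6 cells per mL. Plate on D-alanine agar at 0, 2, 4, 8, 24 and 48 hours, since optical density cannot measure viability. Fewer cells make escape less likely, so show the cloudy-well frequency alongside the curve.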